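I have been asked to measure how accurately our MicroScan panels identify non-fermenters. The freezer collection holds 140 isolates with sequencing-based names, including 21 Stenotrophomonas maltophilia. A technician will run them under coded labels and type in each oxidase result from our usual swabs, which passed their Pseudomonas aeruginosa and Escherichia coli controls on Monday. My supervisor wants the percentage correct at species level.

My score will reflect the swabs as well as the panels, because oxidase goes into the biotype code. Some products read S. maltophilia as positive where others read negative, and that entry alone can produce another non-fermenter's name. Monday's controls are too clear-cut to show this. With this species making up 15% of my collection, misnaming a quarter would cost nearly four percentage points.

So I first need another manufacturer's product and at least ten confirmed S. maltophilia from outside the collection. I will test both products on these and the controls, sharing overnight blood agar cultures and following each product's reading time. The one that reads S. maltophilia negative while detecting positive controls will settle disagreements.

If we must keep swabs that give unexpected positives, the technician will confirm every positive with the other product, which preserves blinding. Double positives stand, since some strains really are positive. For misidentified non-fermenters, we will recheck oxidase and recalculate with unchanged wells before repeating panels.

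Evidence for this effect is limited, so I will report our own disagreement rate, products, lots and accuracy before and after retesting.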